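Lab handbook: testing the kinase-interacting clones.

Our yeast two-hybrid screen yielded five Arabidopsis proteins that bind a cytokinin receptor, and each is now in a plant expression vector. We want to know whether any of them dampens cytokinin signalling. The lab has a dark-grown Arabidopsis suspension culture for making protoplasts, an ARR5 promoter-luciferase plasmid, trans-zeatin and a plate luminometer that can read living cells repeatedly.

Most people would transfect reporter plus candidate, leave the cells overnight and add hormone in the morning. That leaves almost no response to inhibit. The wait raises basal light and masks induction, and the reporter alone responds weakly even in fresh cells. Steps 2 and 4 matter most.

1. Pilot starting times of six to eight hours and 0.5–2 µg ARR2 plasmid, because these timings come from one culture. Choose the largest hormone response relative to scatter. Work at about 25 °C with four to six replicate transfections.
2. At hour zero, transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 (or your pilot dose) and 1–2 µg candidate, equalising total DNA. Endogenous B-type regulators appear limiting, and ARR2 enlarges the response roughly tenfold or more.
3. Include reporter alone, ARR2 without candidate, and candidates without ARR2 as references. Add ARR2 plus ARR22 to show inhibition, and ARR2 plus non-phosphorylatable ARR22 as its inactive counterpart.
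4. At hour six, split each transfection between two wells, add D-luciferin to 200 µM and read every five minutes. Starting now presumably limits luciferase build-up. Do not expect luciferin equilibration to rescue an overnight plate.
5. At hour seven, add trans-zeatin to 1 µM to one well and mock to its partner. Read until hour seventeen.
6. Take the pretreatment area under the curve (AUC) as basal activity. After treatment, calculate S = AUC(zeatin) − AUC(mock), then inhibition = 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of total light understate effects because they include background.
7. Confirm protein expression, since an absent protein cannot inhibit. Normalise to co-transfected GFP if transfection varies.
8. Titrate ARR22 to check that partial inhibition is detectable. The evidence mainly concerns strong inhibitors, and excess ARR2 might hide weak ones.
9. Retest hits against constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.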